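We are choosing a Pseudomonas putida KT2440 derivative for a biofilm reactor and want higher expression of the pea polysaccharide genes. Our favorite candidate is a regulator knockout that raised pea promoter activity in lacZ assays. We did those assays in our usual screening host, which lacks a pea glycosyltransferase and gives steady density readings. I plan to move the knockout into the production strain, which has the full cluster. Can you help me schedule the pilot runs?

Schedule one reporter experiment before booking the reactor. The missing glycosyltransferase may be what allows the knockout to raise expression, leaving little gain in your production strain. Such interactions are sparsely documented, but you can check cheaply.

Assay the reporter with and without the regulator in both the intact and glycosyltransferase-deleted backgrounds, together, under reactor-like biofilm conditions. Homogenize everything, using total protein for all strains if aggregates remain. Compare fold changes and absolute gains. Advance the knockout on expression grounds only if the pair with the full cluster shows a useful increase.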